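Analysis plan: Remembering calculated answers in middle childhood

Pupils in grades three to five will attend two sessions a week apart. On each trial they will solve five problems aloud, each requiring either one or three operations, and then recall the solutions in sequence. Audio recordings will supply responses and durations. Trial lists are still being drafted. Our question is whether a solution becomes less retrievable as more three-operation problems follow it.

We expect three-operation solutions to be recalled less well themselves, although their calculation precedes retention. With a constant number per trial, longer delays would fall disproportionately on one-operation solutions, and a simple delay comparison would underestimate forgetting. We will therefore randomize length independently at each position and counterbalance orders across sessions.

Recall will be marked against the pupil's spoken solution. Accuracy will be tabulated by position, own length and number of later long problems. Delay contrasts lacking a match on both position and own length will be omitted.

The primary model will be logit(P) = pupil intercept + categorical position + session + b × own problem is long + d × later long problems. We will report b as the own-problem cost and d as forgetting from time and interference combined. Evidence on the size of b is limited, so we will assume no value for it.

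Estimates will be inspected by position and session before pooling. We will also refit without b. Randomization should leave d similar, whereas a marked shift toward zero would suggest masking through residual imbalance.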